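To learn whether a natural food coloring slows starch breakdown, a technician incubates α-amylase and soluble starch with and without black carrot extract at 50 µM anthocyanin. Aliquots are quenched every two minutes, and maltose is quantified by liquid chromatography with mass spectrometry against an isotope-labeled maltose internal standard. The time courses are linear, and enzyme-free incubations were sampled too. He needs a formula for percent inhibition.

Early in the reaction, maltose follows M(t) = M0 + (v + b)t, where v is the enzymatic rate and b is the blank's slope. Subtracting b from the fitted slope gives v.

Black carrot preparations can disguise inhibition when rates come from chloronitrophenol absorbance at 405 nm. Here, maltose is measured by mass against an internal standard, so that optical bias cannot enter.

The ordinary formula therefore stands: inhibition = 100 × (1 − v with extract/v without extract).

Potency findings for this extract are inconsistent across labs, so check yours alongside cyanidin-3-glucoside.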